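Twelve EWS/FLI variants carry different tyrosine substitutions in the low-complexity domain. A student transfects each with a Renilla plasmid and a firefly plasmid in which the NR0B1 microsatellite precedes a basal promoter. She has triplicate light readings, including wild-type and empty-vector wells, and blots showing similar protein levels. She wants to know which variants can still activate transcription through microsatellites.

Firefly output reflects transfection efficiency, basal promoter activity and induction. Dividing by Renilla corrects for the first. Dividing by the empty-vector ratio removes the second, leaving fold induction F. No activation gives F = 1, so relative activity is R = (F_mutant − 1)/(F_wild-type − 1).

Promoter context would cancel from R only if it scaled mutant and wild-type activation equally. It need not. A variant can have R near zero on the isolated repeat and near one in the native promoter, perhaps because neighboring factors help. That explanation is unproven, and the discrepancy's frequency is unknown.

One R therefore cannot establish inactivity. Measure a second for all twelve, using about 1.6 kb of native NR0B1 promoter, with the same repeat allele and its start site, in a promoterless vector. Keep the values separate, and judge each against replicate variation in an EWS-domain deletion. Two positives mean active, one means context-dependent, and none means inactive in these assays. Credit the repeat only if deleting it reduces induction.

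Neither R measures endogenous activity, which may be partial. Check representatives of every class by depletion, rescue and RNA sequencing.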